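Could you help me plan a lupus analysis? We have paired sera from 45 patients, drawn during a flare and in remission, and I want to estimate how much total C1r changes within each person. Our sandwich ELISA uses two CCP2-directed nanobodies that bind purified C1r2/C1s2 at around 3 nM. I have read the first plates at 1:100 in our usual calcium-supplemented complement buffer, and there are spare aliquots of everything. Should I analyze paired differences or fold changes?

Use fold changes, but first rerun the spare aliquots in 5 mM EDTA. Your buffer preserves C1, the complex of C1q, C1r and C1s that contains nearly all circulating C1r. CCP2 nanobodies can miss C1r in this state, probably because their sites are obstructed. Any apparent flare effect could therefore reflect accessibility or background noise. Your 3 nM affinity describes individual binders without C1q, and simply leaving out calcium and trusting the dilution can also fail.

1. Mix a new diluent of PBS with 0.05% Tween-20 and 0.5% BSA, including 1 mL of 0.5 M EDTA in every 100 mL. Leave out the calcium supplement.
2. Take each serum to 1:100 in it, then make further dilutions that fall within your standards.
3. Prepare those standards in the new diluent as well. For a tetramer standard, multiply the mass by 0.52 to express it as C1r.
4. Put both visits from a patient on one plate, incubate for two hours at 37 °C, wash and detect.
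5. Pilot this before committing the whole collection. Test serum and purified C1r in the presence and absence of EDTA, since a serum-specific increase points to unmasking. See also whether an hour in EDTA at 4 °C improves on direct loading, as the need for that wait is unproven.
6. In the pilot, check that raising EDTA gives no further increase, that matched EDTA plasma agrees with treated serum, and that different dilutions yield the same corrected concentration. Require near-blank readings from purified C1s and C1r-depleted serum. Spiking alone can overlook inaccessible patient C1r.
7. Calculate log(flare/remission) for each patient, then back-transform the mean and its confidence limits.

Take the pilot seriously, because experience with this fix covers just one nanobody pair and does not establish accurate quantification. Keep untreated serum for any functional complement tests.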